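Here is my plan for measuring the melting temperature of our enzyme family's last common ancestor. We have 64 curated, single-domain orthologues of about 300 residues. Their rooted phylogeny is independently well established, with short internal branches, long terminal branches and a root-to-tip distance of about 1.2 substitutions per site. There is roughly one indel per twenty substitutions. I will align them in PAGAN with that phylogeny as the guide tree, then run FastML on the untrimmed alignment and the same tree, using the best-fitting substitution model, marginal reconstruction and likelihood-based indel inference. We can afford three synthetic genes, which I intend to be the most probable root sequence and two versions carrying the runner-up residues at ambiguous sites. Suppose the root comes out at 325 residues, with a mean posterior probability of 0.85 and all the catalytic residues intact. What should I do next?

Your root is about 25 residues longer than its typical descendant, and that needs explaining. Intact catalytic residues cannot vouch for the extra length, since conserved sites are the easiest to reconstruct. Nor can the 0.85, which describes confidence in amino acid identities given the alignment. Curated single-domain sequences and an established tree do make stray domains or a wrong topology unlikely.

Each lineage has undergone roughly 360 substitutions and therefore about eighteen indels, mostly on its own long terminal branch. Close relatives are scarcely available to show which were insertions. PAGAN is designed to keep independent insertions apart, but at this divergence it can still place unrelated residues in shared columns. FastML takes those columns as given and may explain them as ancestral residues that many lineages deleted. Small errors of this kind can accumulate into a root longer than any protein that existed.

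The ancestor could really have been longer, if deletions consistently outweighed insertions. The two explanations tend to leave different patterns, though. If largely independent lineages each shed different pieces of a real 325-residue protein, most root positions should still be occupied in most orthologues. If the length is an artefact, the excess should cluster in sparsely occupied, poorly aligned stretches that shift when the alignment changes.

Spurious loops or extensions could lower the melting temperature by several degrees or prevent folding. All three of your genes would contain them, because swapping in runner-up residues leaves the gap pattern untouched. You could obtain three closely agreeing temperatures and mistake a shared error for robustness.

I suspect inflation, though length alone cannot prove it, so hold the order for a few days. Map the root onto the alignment, and see which thinly supported segments persist when you reconstruct from a different aligner's output. Then spend your three genes on the best-supported root, a version differing in the doubtful segments, and one carrying the runner-up residues.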